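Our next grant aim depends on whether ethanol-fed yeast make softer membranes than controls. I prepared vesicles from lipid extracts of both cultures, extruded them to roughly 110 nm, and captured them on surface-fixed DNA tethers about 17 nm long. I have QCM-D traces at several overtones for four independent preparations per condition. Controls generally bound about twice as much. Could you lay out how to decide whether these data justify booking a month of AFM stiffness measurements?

First establish whether any difference survives correction for the amount bound. For tethered vesicles, |Δf| is linear in coverage and ΔD follows approximately coverage^0.85. Your ethanol samples would show a roughly 10% higher ΔD/|Δf| even with identical membranes. Projecting that ratio to zero works for directly adsorbed particles, but here it keeps rising as coverage falls, and whole-trace intercepts preserve nearly all the bias. Use a power-law prefactor as follows.

1. Select one overtone, preferably near 35 MHz, where the scaling is best supported. Confirm that buffer, tether and frequency normalization match.
2. Zero Δf and ΔD immediately before vesicles begin binding. Leftover offsets will bend a logarithmic plot.
3. Retain data from where both signals clearly exceed noise and drift until binding levels off. Bin along |Δf| so the many plateau points don't take over.
4. Regress log ΔD on log |Δf| for each run. Look for a straight line with slope β around 0.85.
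5. Fix a single β for every run, keeping 0.85 unless your slopes favour another shared value. Compute ln a by averaging ln ΔD − β ln |Δf| across the bins.
6. Make sure ΔD/|Δf|^β shows no trend with |Δf|, then recalculate a within the interval all runs cover. It should barely move. If the conditions need different exponents, their prefactors cannot be compared, so use ΔD at one shared |Δf|.
7. Record a with its exponent, units and interval. With ΔD in units of 10⁻⁶ and Δf in Hz, expect something like 0.1–0.3.
8. Estimate the difference between conditions and its uncertainty, counting each independent preparation once.
9. Measure the actual size distributions, because larger vesicles also increase a.

A reproducibly higher a in size-matched ethanol samples is consistent with softening and supports booking the AFM, although a is not itself a stiffness. If the difference disappears, these recordings give you no positive case for the booking.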